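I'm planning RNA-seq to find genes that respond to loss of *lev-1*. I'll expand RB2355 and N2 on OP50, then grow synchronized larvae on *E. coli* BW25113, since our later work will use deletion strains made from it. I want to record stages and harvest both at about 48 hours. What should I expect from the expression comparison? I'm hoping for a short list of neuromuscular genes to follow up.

The obvious move is to confirm the deletion, see healthy OP50 plates and harvest by the clock. That would give me a list confounded by stage and copper shortage. RB2355 carries a background mutation in the copper importer *chca-1*. That mutation, rather than *lev-1*, severely delays it on HT115 without RNAi, while barely showing on OP50. The *chca-1* delay also appears on BW25113, another K-12 strain, so I should expect younger larvae than in N2. Harvesting later would still leave the second mutation in my samples.

Before paying for libraries, I need egg-to-mid-L4 times for N2, RB2355 and an independent *lev-1* null, side by side on OP50 and my actual BW25113 plates. Any outcrossed lines get genotyped and timed there too. Just 1% OP50 lessens the delay on HT115, so I'll bleach and keep these lawns pure as well.

I only need loss of function, so once the independent null matches N2 on BW25113, I'll sequence those two at the same stage.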